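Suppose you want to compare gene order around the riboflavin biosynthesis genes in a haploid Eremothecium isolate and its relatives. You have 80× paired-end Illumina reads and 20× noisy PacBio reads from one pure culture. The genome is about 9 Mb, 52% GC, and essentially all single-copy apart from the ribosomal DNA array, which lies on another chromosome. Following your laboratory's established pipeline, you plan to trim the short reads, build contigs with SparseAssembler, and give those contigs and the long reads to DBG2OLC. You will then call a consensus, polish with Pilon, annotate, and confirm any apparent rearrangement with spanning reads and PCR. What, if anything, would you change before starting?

The genome is about 9 Mb, haploid and almost entirely single-copy, and the reads come from one pure culture. The question concerns local gene order, so the assembly needs correct joins around a handful of loci and enough base accuracy to identify orthologues. It does not need complete chromosomes.

At 80×, the Illumina data should give long, accurate contigs, and 52% GC offers little reason to expect serious coverage gaps. There are no alternative haplotypes to split or duplicate the graph. SparseAssembler should therefore provide suitable anchors for the long reads.

The PacBio coverage would be thin for an assembly built from noisy long reads alone, but this is the situation DBG2OLC is designed for. It uses the accurate contigs to find overlaps between long reads, and 20× should bridge most breaks in such a simple genome. Switching assemblers might alter contiguity somewhat, but nothing here suggests that it would alter the biological answer.

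The ribosomal array will probably collapse or end a contig. Since it lies on another chromosome, that should not affect the neighbourhoods being compared. The riboflavin genes may sit at separate loci, but each can be compared with its own flanking genes.

Chimeric long reads could produce a false join that resembles a rearrangement. That is the most relevant error, and the plan already addresses it through spanning reads and PCR. Residual indels could break gene models, but consensus calling followed by Pilon at this depth should remove most of them. Polishing errors caused by reads mapping to the wrong repeat copy are unlikely in single-copy regions. A contig ending near a target gene would leave its context unresolved, but that would be obvious and would not itself suggest a rearrangement.

I would run the established pipeline as planned and change nothing before starting. The confirmation already included is sufficient, with any apparent breakpoint supported by several independent spanning reads and a junction PCR. I am confident that these data suit the method, and I expect them to resolve the gene order around the riboflavin genes, even if the assembly remains broken in a few other places.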